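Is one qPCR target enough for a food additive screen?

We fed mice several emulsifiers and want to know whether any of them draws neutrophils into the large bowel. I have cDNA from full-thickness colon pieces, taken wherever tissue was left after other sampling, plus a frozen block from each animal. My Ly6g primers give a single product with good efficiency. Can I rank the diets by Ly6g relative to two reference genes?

That ranking could mainly reflect where you cut. Absorptive cells lining the distal mouse colon express Ly6g strongly, as RNA and protein, in perfectly healthy animals. The proximal lining expresses little or none, and neutrophils are normally scarce in both. A more distal piece can thus look infiltrated. Reference genes cannot reveal which cells supplied the transcript, and subtracting the control value fails because inflammation can expand or destroy that epithelium.

Let the blocks answer your question:

1. Compare tissue at a matched distance from the anus, collecting again if positions are unknown.
2. Label sections with DAPI and antibodies against E-cadherin and neutrophil elastase.
3. Identify and exclude epithelial cells, then count the elastase-positive cells that remain. Verify lobed or ring-shaped nuclei in a sample.
4. Divide each animal's total by the millimetres of muscularis mucosae surveyed.

Csf3r and Cxcr2 qPCR can provide support, although a homogenate cannot assign transcripts to cells. The epithelial pattern is documented mainly in female BALB/c mice, so check yours by adding Ly6G to healthy sections from both ends of the colon.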